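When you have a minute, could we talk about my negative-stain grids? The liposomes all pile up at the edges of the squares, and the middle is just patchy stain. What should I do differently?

My best bet is that the carbon is too hydrophobic, so the drop retreats to the bars and drags the liposomes along. Glow discharge for 30 to 60 seconds at about 15 mA and use the grids within 20 minutes. The drop should spread rather than bead.

Adsorb 3 to 5 µl for a minute, touch to two drops of 2% uranyl acetate, and leave the second on for 30 seconds. Blot from the edge, leaving a thin sheen, and never let the grid dry between steps.

If wetting is good but patches persist, wash twice with HEPES buffer before staining, since phosphate precipitates uranyl and sucrose dries unevenly. A stain-only grid will separate buffer trouble from bad carbon. If the centres remain empty, try a fresh batch of grids, or polylysine coating for anionic liposomes.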